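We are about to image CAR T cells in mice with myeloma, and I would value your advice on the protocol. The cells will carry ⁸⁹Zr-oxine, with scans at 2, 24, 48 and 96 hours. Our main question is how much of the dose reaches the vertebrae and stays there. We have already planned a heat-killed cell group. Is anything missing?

Add deferoxamine. Dying T cells spill ⁸⁹Zr that ends up in vertebrae, and your heat-killed group can reveal that false uptake but cannot prevent it. Inject 50 mg/kg into muscle half an hour before the cells, then three times a day until hour 96, so spilled metal is largely excreted before bone traps it. Run a live-cell arm without the drug to gauge how much signal was removable. Living cells apparently stay labeled, but data are sparse, so test yours against buffer. Also check that kidney function is intact, since myeloma can impair it.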